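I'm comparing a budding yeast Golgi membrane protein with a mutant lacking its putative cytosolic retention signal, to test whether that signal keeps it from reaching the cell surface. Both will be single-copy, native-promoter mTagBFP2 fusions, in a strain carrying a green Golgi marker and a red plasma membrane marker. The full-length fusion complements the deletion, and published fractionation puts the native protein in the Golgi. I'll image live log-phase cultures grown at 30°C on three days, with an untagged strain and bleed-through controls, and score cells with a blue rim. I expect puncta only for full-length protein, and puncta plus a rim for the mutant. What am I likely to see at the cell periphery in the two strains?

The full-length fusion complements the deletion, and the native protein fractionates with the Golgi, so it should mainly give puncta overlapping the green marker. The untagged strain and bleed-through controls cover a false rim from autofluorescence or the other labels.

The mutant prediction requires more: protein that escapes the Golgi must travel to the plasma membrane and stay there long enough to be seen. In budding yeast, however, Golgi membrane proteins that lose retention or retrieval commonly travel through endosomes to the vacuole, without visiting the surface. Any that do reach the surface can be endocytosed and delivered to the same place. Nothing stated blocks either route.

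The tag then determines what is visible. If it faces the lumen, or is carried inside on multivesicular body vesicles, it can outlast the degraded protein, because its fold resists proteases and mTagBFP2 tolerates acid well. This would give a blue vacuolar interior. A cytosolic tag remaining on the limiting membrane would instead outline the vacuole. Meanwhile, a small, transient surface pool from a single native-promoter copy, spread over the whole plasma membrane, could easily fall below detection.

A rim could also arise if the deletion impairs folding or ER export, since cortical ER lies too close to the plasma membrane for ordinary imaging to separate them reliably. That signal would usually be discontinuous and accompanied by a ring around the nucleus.

So far this treats the tag as a passenger that affects only visibility. It could also affect where the fusion goes, and the controls need checking against that possibility. The untagged strain lacks the suspect component, the red marker identifies a location without explaining it, and fractionation of native protein says nothing about the fusion. Complementation would survive a misplaced fraction. A rim caused by the fluorophore would pass all four.

Logic goes no further than exposing that blind spot. It is limited experimental evidence on mTagBFP2 in budding yeast that suggests its fusions are prone to spurious plasma membrane signal, which comes and goes between experiments for no identified reason. How often this would affect a given construct is uncertain.

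Either strain may therefore show a blue rim on some days, including the full-length control alongside its Golgi puncta. Pooling three days could turn that fluctuation into an apparent difference between strains.

The comparison should be run in parallel with GFP in place of mTagBFP2, using a background free of the green marker and changing nothing else in the constructs. Rims should be tallied by day. Surface escape can be claimed if the mutant, and only the mutant, repeatedly shows them with the second tag.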